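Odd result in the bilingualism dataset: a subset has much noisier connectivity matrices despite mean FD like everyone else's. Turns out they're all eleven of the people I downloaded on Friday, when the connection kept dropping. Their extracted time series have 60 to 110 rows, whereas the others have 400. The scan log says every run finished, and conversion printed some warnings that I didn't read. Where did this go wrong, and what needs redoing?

Almost certainly the downloads were cut short, and the converter built shortened runs from whichever files arrived. Correlations from 60 to 110 time points have roughly two to two and a half times the sampling error of those from 400, which explains the noise. Mean FD looks normal because it averages over whatever frames are present. The scans finished, so the full data should still be on the server.

1. Confirm it in one person by comparing the series' file count and size with the server's, then run fslnvols on the converted NIfTI. Too few source files means the transfer failed. If they're all there but the NIfTI is short, conversion probably ran before the download finished. Only if the NIfTI is full length should you look at censoring or extraction.

2. Download all eleven again into empty folders, including anatomicals and field maps, which may also be incomplete. Use something resumable, such as rsync -avP, and verify checksums if available. If the server copies are short too, ask the imaging centre to export them again promptly, before its local copies are purged.

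3. Reconvert, save the log and read the warnings, particularly any about missing images or slices. Check that dimensions, volume counts and TR match an unaffected participant's.

4. Rerun everything downstream for those eleven, including preprocessing, motion estimates, denoising, extraction and matrices. Move their old outputs and working directories aside first, or the pipeline may silently reuse them. Reapply your motion exclusions, since you've only seen a fraction of each run.

5. Redo anything that pooled them with the others, such as group ICA, templates, harmonisation and statistics. The other participants' individual processing can stay unless it depended on those steps.

If any runs prove unrecoverable, exclude them, since the missing volumes may be scattered through the run, and check that your language groups remain balanced. Finally, make the pipeline stop whenever a converted run has an unexpected volume count.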